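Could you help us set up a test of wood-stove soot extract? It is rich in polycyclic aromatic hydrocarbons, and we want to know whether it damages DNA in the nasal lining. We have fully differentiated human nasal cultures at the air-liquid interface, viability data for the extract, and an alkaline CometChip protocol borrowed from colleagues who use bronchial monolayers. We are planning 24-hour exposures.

Bulky adducts from your extract may go unseen unless hydroxyurea and cytarabine keep repair incisions open. However, avoid adopting the standard 1 mM/10 µM mixture untested. It raises control damage in bronchial cells once they differentiate, which could conceal a weak extract response. Begin around 0.25 mM/2.5 µM. That suggestion rests on sparse bronchial evidence, so nasal tissue needs its own check.

Make the standard mixture in basal medium, three successive twofold dilutions and an inhibitor-free blank. Keep inserts on these for 24 hours while exposing their washed surfaces to vehicle or benzo[a]pyrene at about 0.57 µg/cm². Ethyl methanesulfonate cannot substitute, because it gives tails without trapping.

Adopt a dilution that shows the benzo[a]pyrene effect while vehicle tail DNA stays no higher than 20–30%. The inhibitors alone should leave barrier resistance and lactate dehydrogenase release unchanged.

Then test your extract with and without that mixture, giving each arm its own solvent control. Confirm CYP1A1 induction before believing a negative, since these hydrocarbons require metabolic activation.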